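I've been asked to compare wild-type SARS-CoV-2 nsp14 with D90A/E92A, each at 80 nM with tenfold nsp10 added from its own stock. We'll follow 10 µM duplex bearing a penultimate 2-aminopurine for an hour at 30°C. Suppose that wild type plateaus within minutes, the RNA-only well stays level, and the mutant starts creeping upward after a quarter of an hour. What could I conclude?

Lamp drift or spontaneous RNA breakdown would also move the RNA-only well, so I can dismiss both. That leaves a signal in a control whose inactivity is inferred from its design. Removing important parts of a catalyst may slow it enormously without stopping it, and a long observation gives whatever remains time to show. Anyone certain that the control is dead will read that remainder as dirt.

For me, that would mean declaring an RNase contamination and repurifying proteins that may be clean. Even the delay could fit slow catalysis, because a penultimate reporter takes two excisions to release.

But I couldn't claim residual activity from that trace either. The evidence on D90A/E92A is mixed. It can rise late in this assay when nsp10 is present, and a related coronavirus mutant can retain some activity. Other labs see no cleavage by FRET, or on gels even with micromolar complex, and nobody has established why.

I could conclude only that something in the protein mixture seems to release reporter. To find out what, I'd assay the separately purified subunits side by side: 800 nM nsp10, 80 nM mutant, and both together. If one alone gives a similar climb, contamination is likely. If only the pair does, intrinsic catalysis gains support, with wild-type carryover still possible. Then I'd test the same preparation by FRET and report activity as detected or not detected in each assay, with conditions and detection limits.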